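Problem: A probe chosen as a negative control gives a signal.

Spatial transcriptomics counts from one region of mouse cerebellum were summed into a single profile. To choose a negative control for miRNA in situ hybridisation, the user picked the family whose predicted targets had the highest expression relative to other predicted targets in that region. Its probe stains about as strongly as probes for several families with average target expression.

Likely cause: The probe may be working correctly. The selection assumed that the higher the targets, the rarer the miRNA. Among genes in one profile, only a downward shift is informative, and it suggests abundance. Families with upward shifts are not detectably rarer than families with none. Once a miRNA is too sparse to repress, having less of it probably changes little. Upward-shifted sets also tend to contain genes with long, GC-poor 3′UTRs, which may account for their position.

Remedy: Rescore the families with one-sided tests for reduced target expression, against all expressed predicted targets. Exclude the hits from consideration as negative controls, and give the remainder equal standing. Choose among them using RT-PCR or small RNA sequencing of the region, and include a scrambled probe to assess background staining.

Verification: Plot UTR length and GC content for the downward, unshifted and upward groups. This behaviour is less well established for spatial data than for arrays, so compare measured miRNA levels in the upward and unshifted groups directly. Expect broad overlap, although small differences are possible.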